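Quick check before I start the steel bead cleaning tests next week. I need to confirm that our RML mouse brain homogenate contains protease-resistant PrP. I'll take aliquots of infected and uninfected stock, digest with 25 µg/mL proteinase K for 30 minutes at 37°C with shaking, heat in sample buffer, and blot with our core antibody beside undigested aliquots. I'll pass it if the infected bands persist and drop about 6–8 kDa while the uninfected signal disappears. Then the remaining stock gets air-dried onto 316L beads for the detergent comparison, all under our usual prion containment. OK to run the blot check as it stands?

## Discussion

The main way to get a misleading positive would be incomplete digestion of normal PrP, since 25 µg/mL for 30 minutes is on the gentler side and crude homogenates vary in protein content. Your uninfected digest tests that directly, and leftover full-length protein would not meet your size criterion anyway. Normal brain also contains truncated PrP fragments, but these are protease sensitive and should disappear with the rest. Antibody cross-reaction with proteinase K could give a band near 29 kDa, close to the region of interest, but it would appear in both digested lanes and so could not earn a false pass.

Going the other way, could resistant PrP be present and fail to show? An antibody against the far N terminus would lose its epitope, but yours recognizes the core. Some prion strains are unusually protease sensitive, whereas RML has a robust resistant core that should comfortably survive these conditions. Heating in sample buffer exposes the epitopes and effectively ends the digestion, and the undigested lanes will reveal a failure of transfer or detection. The expected shift also fits removal of the N terminus, leaving the familiar three glycoform bands at roughly 19 to 30 kDa.

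That leaves the steel. Drying can make prion material harder to remove and recover, which matters for the detergent comparison, but you are sampling the stock before it touches a bead. The blot will not give you an infectious titre either, but you are only asking it to confirm protease-resistant PrP.

Yes, run the check as it stands. I am confident that your controls and pass criteria suit that purpose.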